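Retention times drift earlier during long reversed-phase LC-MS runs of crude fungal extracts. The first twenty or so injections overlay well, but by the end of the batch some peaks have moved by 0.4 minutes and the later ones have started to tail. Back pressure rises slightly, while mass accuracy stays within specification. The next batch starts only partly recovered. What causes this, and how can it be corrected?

The likeliest cause is matrix building up on the column. Lipids, sterols and pigments that survive the gradient coat the stationary phase, reducing retention, causing tailing and raising pressure. Partial recovery between batches fits incomplete washing.

Replace the guard cartridge and inject a standard mix. If performance returns, the fouling was mostly there. Otherwise:

- Disconnect the column from the MS, rinse out buffer, and wash with about 20 column volumes each of acetonitrile and isopropanol, lowering the flow for isopropanol. Backflush only if the manufacturer allows it.
- End each gradient with five column volumes at 95 to 100 percent organic, then re-equilibrate with ten. Add an isopropanol-rich wash every 10 to 15 injections.
- Dilute extracts five- to tenfold if sensitivity permits, and centrifuge or filter them. For oily samples, use C18 solid-phase extraction, checking recovery of nonpolar targets.

If washing fails, try a new column. If that also drifts with standards alone, prepare fresh, capped mobile phases, since changing pH shifts ionizable compounds, and check the oven temperature and pump.

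Randomize sample order and inject a pooled QC every eight to ten runs. Software alignment can rescue the existing retention times, but check the integration of tailing peaks and rerun the late samples if QC areas have also drifted.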